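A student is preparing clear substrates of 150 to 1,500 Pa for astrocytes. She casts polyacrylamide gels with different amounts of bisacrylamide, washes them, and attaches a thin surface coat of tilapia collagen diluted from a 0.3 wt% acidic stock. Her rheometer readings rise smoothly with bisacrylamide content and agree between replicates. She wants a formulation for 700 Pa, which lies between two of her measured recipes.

The measured modulus comes from whichever network bears the load. When that network is acidic collagen gelled by EDC, a regular response depends on keeping NHS:EDC near 0.1 and supplying enough EDC. Here polyacrylamide bears the load, and the collagen only provides adhesion, so ordinary calibration applies. Over a short interval, the modulus G is approximately linear in bisacrylamide content b. Solving that line for 700 Pa gives

b = b₁ + (700 − G₁)(b₂ − b₁)/(G₂ − G₁).

She should insert the two bracketing recipes, hold acrylamide constant, and measure the resulting gel.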